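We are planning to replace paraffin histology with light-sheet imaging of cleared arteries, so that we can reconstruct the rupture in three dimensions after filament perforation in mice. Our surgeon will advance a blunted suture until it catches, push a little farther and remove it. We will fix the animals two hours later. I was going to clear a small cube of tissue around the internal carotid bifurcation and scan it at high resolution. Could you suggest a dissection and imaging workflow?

The most important change is to keep more artery. The filament can pierce the proximal intracranial internal carotid artery (ICA), or exit through the proximal anterior cerebral artery (ACA). The catch your surgeon feels doesn't identify the site, so your cube could exclude the rupture. Proximal ICA punctures can account for half or more of cases in freshly euthanized young adult females. They occur in live mice too, but that rate is not established.

Because your scan placement depends on the site, map it first:

1. Use 6–10 freshly euthanized mice with your usual strain, surgeon, filament and head position.
2. Advance the blunted filament about 2 mm past resistance and leave it in place. Be aware that resistance is sometimes absent.
3. Open the skull laterally from the foramen magnum and remove the calvarium.
4. Press gently on the cerebellum to separate the brain from the skull base.
5. Under a microscope, trace the filament from the carotid canal and record its exit. Cut it before removing the brain.

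Any exit away from the bifurcation means you should image the whole segment. If all exits are at the bifurcation, concentrate your imaging there but still keep the whole segment.

For the experimental animals, try the following. It covers the known sites, although how reliably it yields an intact tear is unknown.

1. Collect the entire intracranial ICA from the carotid canal onward, with a middle cerebral artery stump and the proximal ACA. Save the skull base.
2. Clear the artery in one piece and survey it with overlapping fields, working from the proximal end.
3. Take the high-resolution stack wherever you find a complete breach.
4. If you find none, examine the stump in the skull base, or try decalcifying bone and artery together for sectioning.

Drop the small cube from the protocol, and choose each reconstruction volume only after locating that animal's tear.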